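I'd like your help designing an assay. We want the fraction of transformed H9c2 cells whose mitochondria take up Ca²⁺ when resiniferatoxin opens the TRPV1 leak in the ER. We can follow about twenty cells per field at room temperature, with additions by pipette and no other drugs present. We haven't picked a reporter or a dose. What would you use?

Counting responders means asking whether each small change clears a detection threshold. If the typical change lies beneath that threshold, the count describes your equipment more than your cells.

With no other drugs present, SERCA will keep recapturing what leaks out, so the matrix probably gains very little. An insensitive reporter will score real responders as silent, pushing your fraction toward zero. The ratiometric favourite, 4mtD3cpv, misses this rise in your cell line although it shows ATP responses. Its Kd of about 0.6 µM, against a resting level near 0.1 µM, is a likely reason.

Use mito-R-GECO1, with a reported Kd around 0.14 µM, transfected two days beforehand. In Ca²⁺-free buffer with 1 mM EGTA, collect an RFP frame every 5 seconds, first at baseline and then for several minutes in agonist. Work up to 10 µM resiniferatoxin, which is effective here despite the drug's nanomolar reputation. Use a fresh coverslip for each field, since 30 minutes of exposure turns the rise into a decline. End with 1 µM ionomycin to confirm a working sensor, and check separately for matrix alkalinization. Score a cell as responding when its (F − F₀)/F₀ exceeds a cutoff set from time-matched vehicle recordings.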